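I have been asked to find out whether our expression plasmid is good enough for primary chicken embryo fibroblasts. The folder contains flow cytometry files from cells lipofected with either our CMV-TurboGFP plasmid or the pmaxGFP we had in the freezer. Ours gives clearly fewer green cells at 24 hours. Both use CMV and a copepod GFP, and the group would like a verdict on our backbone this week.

I can't judge the backbone until both plasmids carry the identical reporter. These GFPs are close relatives, but replacing pmaxGFP's aggregating protein with nonaggregating TurboGFP lowers brightness by itself. Dim cells then vanish into autofluorescence, so percent positive falls too.

I will move our TurboGFP, with its translation start context, into the control backbone, keeping both monocistronic. Then I will transfect equimolar amounts of ours (A), the new plasmid (B) and pmaxGFP (C), gate on a nonfluorescent plasmid, and repeat on separate days.

Within each day, I need A/B for the vector effect and B/C for the reporter effect, for both percentage and intensity. The existing files give only their product, A/C. If A matches B and both trail C, the insert explains the gap. If A trails B, I will examine the promoter and intron first.

The evidence for this reporter effect is thin, so B/C must tell me its size in chicken cells. I won't claim poorer delivery without measuring uptake separately.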